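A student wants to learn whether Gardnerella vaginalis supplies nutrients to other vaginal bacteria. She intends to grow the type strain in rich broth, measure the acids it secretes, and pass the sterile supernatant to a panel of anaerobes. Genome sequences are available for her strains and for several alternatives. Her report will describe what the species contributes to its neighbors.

Question 1. What could her design miss?

It could miss formate transfer altogether. The type strain, ATCC 14018, has a nonsense mutation in the gene for pyruvate formate-lyase, and formate is undetectable among its products. UPII 315-A and other Gardnerella do secrete it, and an Eggerthella-like anaerobe can use it.

Question 2. How should she pick the donor?

She should identify the enzymes for each acid, see which are typical across the species, and examine each candidate's reading frames for premature stops, frameshifts or truncations. A database match is insufficient because damaged genes still match. Correct identity, intact genes and measured secretion all outrank type status, making UPII 315-A the better candidate.

Question 3. Does a dense culture show that the pathway is active?

No, cells can grow well without it. She needs blank-corrected formate measurements from triplicate anaerobic cultures at about 48 hours. Parallel cultures with 1 mM sodium hypophosphite, which inhibits the enzyme, should lose most of their formate but little growth. Claims about species-wide yields would still require more isolates.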